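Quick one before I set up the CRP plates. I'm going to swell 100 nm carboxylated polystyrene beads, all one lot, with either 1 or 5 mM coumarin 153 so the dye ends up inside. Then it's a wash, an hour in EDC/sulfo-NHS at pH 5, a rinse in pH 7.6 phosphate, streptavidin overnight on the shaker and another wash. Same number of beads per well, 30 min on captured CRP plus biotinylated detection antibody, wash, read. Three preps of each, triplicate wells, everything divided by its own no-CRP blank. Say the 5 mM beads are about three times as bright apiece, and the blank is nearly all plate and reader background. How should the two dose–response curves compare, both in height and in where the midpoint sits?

The height depends on how many beads bind and how bright each is, while the midpoint depends on the binding alone. Could the heavier loading change how much streptavidin goes on? It would have to cover or consume the surface carboxyls. But coumarin 153 is neutral and hydrophobic, sits in the polystyrene, and has no carboxyl or primary amine to compete in the coupling. Both sets are swollen the same way and washed before activation, so they should carry much the same streptavidin and bind in similar numbers at each CRP concentration.

Because the blank is nearly all plate and reader, you divide both curves by about the same number, and the extra brightness survives normalization. Both curves will start at 1, and the 5 mM curve should rise about three times as far above that baseline. A ratio of 2 with the 1 mM beads becomes roughly 4, and 10 becomes roughly 28. The midpoint should sit at essentially the same CRP concentration for both.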